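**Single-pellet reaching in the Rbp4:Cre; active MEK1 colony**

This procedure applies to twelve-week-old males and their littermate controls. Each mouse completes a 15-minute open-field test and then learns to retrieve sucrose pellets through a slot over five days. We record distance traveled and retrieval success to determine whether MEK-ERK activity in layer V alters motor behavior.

1. **Never put this line on daily rations.** The driver also recombines in liver, and mutants have enlarged livers. Even mild restriction can be fatal, for reasons not yet established.
2. Check liver recombination and liver-to-body weight ratios in a few spare mutants and littermates, since outward appearance can mislead.
3. Provide pellets in the cage for at least a week, then habituate and shape for two days each. Familiarity lessens the need for hunger.
4. **Withdraw chow from all groups for just 2-4 hours before one daily 5-minute session.** Short sessions sustain motivation. Begin with two hours, and pilot separately for females or longer training.
5. Inspect body condition daily, because liver mass may conceal weight loss. If illness appears, stop fasting and contact the veterinarian. Necropsy any mouse that dies.
6. Require 20 reaches during shaping and score successes divided by attempts. Compare attempts and exclusions by genotype, and confirm that controls improve, to catch inadequate motivation.
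7. Describe shorter open-field distance as lower spontaneous activity, possibly hepatic in origin. Littermate comparisons cannot localize it to cortex.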